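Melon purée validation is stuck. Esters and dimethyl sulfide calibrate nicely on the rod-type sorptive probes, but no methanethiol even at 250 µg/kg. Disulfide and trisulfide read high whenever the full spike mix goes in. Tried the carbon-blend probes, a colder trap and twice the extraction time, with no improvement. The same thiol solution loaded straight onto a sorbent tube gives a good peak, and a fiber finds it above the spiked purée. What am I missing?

Your methanethiol is most likely oxidizing on the probes and appearing as the extra disulfide and trisulfide. Steel-cored probes can miss it entirely, even with carbon coatings. The tube result largely clears the standard, trap and transfer path, while the fiber shows that thiol survives in the purée.

Steel's role is unproven and results vary between setups, so spike purée with methanethiol alone and sample separate vials by probe and fiber, alongside unspiked controls. Much more disulfide and trisulfide relative to thiol on the probe points to conversion there.

- Try a thin-film SPME device plus one glass-jacketed PDMS stir bar, for surface area and capacity without the rod. Suspend both above 3 g of unstirred purée in a 20 mL vial for 150 minutes at 40 °C, then desorb them together. This can capture all three compounds at low µg/kg levels, but repeat the thiol-only check near 10 µg/kg before validating.
- If that fails, try inert-coated probes with immediate desorption at the lowest workable temperature, or measure methanethiol separately. A Carboxen/PDMS fiber for 10 to 15 minutes at 30 to 35 °C is a reasonable start, with matrix-matched standards. Fibers can also oxidize some thiol, so monitor the disulfide.
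- Static headspace is gentler if you have enough sensitivity, while derivatization is the fallback for trace levels.

Keep the probes for esters and dimethyl sulfide so that validation can proceed. Calibrate the disulfide and trisulfide with a thiol-free mix, and cross-check some real samples by static headspace, since native methanethiol could inflate both.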